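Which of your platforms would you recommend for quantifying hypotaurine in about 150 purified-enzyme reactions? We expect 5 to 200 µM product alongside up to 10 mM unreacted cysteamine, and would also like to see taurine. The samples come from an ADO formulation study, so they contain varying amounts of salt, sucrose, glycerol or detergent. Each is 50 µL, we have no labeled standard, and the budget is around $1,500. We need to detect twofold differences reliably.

I'd recommend HPLC or UPLC amino acid analysis with precolumn derivatization and fluorescence detection. It measures both hypotaurine and taurine at 5 µM, needs no labeled standard, and tolerates your varied formulations much better than LC-MS, where ion suppression could mimic a twofold difference.

I would set it up as follows:

- Quench at a fixed time with an equal volume of cold acetonitrile containing an internal standard such as norvaline, spin, and derivatize about 10 µL. Freeze samples promptly at −80 °C, because hypotaurine oxidizes to taurine.
- Use AQC, whose derivatives are stable over a long queue. Automated OPA is also workable, but cysteamine's thiol takes part in that reaction and should be blocked first.
- Dilute enough to keep the reagent in excess over total amines, including the 10 mM cysteamine. Flag any Tris, glycine or amino acid excipients, which also consume it.
- Calibrate both analytes from about 2 to 250 µM, and inject a pooled control every 10 to 15 samples.
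- Include a no-enzyme blank and a spiked sample for each main formulation type, since cysteamine can contribute background product.

Run a small pilot first, using 5 µM hypotaurine and taurine with 10 mM cysteamine in your most difficult formulations. Resolved peaks, 80 to 120% recovery and a CV below 15% are ample for detecting twofold differences with triplicate reactions.

Check that your highest-glycerol reaction stays within the calibration range, too. At 40 to 55%, glycerol can speed up mouse ADO severalfold, apparently by favoring productive cysteamine binding, while sucrose inhibits. ADO from other species may differ. If you are ranking stability, compare each sample with fresh enzyme in the same formulation to separate these effects from protection or damage.

Cost is the main constraint. With controls, expect about 200 injections, or $7.50 each. That may be feasible at self-service rates, but full-service analysis will probably exceed it, so get a quote that includes the pilot. If it is too high, screen one reaction per formulation and replicate the promising ones.

If the pilot shows overlapping peaks, fall back on HILIC LC-MS/MS with generous dilution and matrix-matched standards. Labeled taurine would be worth buying then, although it won't fully correct for suppression of hypotaurine.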